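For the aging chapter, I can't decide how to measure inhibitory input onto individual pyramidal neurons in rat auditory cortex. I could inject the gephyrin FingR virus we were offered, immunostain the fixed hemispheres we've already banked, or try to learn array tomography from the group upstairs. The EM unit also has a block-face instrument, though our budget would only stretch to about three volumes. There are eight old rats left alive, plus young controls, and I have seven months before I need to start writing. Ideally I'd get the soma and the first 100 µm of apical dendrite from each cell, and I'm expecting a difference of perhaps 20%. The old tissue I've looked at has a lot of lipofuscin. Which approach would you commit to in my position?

I'd commit to immunostaining the banked hemispheres. You can start now, it preserves your eight old rats, and detecting 20% depends mostly on animal numbers. Eight per group gives about 80% power only if the variation between rats is around 13% of the mean or less, so use every comparable brain.

Stain for VGAT and gephyrin, with NeuN and MAP2 together in a third channel to outline the soma and apical trunk. Cut 50 µm sections perpendicular to the pia and take deconvolved 63x oil stacks within the evenly stained depth. Count apposed pairs blind on about ten cells per rat from one layer, with rat as the replicate. Layer 5 trunks are easiest to follow for 100 µm. Report soma size alongside density, since shrinkage with age could conceal a loss. Gephyrin can miss somatic synapses in particular, though how many in rat auditory cortex is uncertain, so also report total VGAT contacts for each compartment. If the two counts disagree about aging, check with a GABA-A receptor subunit such as γ2.

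Lipofuscin is manageable. Quench both age groups with TrueBlack or copper sulfate, and record an unstained channel to mask what remains. Requiring paired puncta at the membrane will exclude most granules anyway.

The bigger risk is fixation history, so spend the first month on two old and two young brains with matched fixation and storage, with and without citrate retrieval (pH 6, 80°C, 30 minutes). Go ahead if gephyrin is crisp at both ages and you can trace enough trunks. Otherwise, perfuse the living rats and controls with a 1 to 2 hour postfix, adding dye fills in fixed slices if tracing was the problem. Decide promptly, because you may lose old animals while waiting. That leaves four months for imaging and counting and two for overruns.

FingR is attractive for whole dendritic trees, but it risks surgery on irreplaceable animals, and expression may differ with age. Array tomography resolves synapses better, though I'd only choose it on this schedule if the group upstairs ran it with you. Three EM volumes can't establish a 20% difference, so treat them as optional validation, and agree on fixation with the unit before perfusing anything.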